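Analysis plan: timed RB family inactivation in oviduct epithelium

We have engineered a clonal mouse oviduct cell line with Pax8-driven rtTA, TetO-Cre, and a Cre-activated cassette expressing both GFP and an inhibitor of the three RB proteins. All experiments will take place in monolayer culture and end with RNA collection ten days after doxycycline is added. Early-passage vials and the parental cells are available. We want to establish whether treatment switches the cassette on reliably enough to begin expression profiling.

Scope. Comparing treated and untreated target cells falls short when other tissues carry the same alleles. In Pax8rtTA;TetOCre mice, thymic epithelium undergoes recombination with no drug, and disabling the RB family there can produce lethal enlargement. Animal work thus calls for sampling untreated thymus and other organs the mutation could harm. Our system consists of one cell line that stays in culture, so there is no unsampled tissue. The standard comparison answers our question.

1. Thaw one vial into medium containing tetracycline-free serum, so that the controls receive no unintended inducer.
2. Seed matched wells and assign half to doxycycline and half to vehicle. Use the dose and duration intended for profiling. Repeat on three separate occasions.
3. Harvest both conditions on day ten. Analyze live single cells by flow cytometry, setting the GFP gate with parental cells.
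4. For each well, divide GFP-positive cells by all live single cells. Report the treated fraction as induction and the vehicle fraction as background, showing each repeat separately.
5. Confirm removal of the stop cassette by PCR, and confirm inhibitor expression by immunoblot.
6. Measure untreated cells again at the highest passage we intend to use. Recombination is irreversible, so any activated cells could accumulate during routine growth.
7. Apply our chosen acceptance limits of at least 80% positive cells after treatment and no more than 2% without it. If either limit is missed, review the medium and dosing or select another clone.

If the line passes, profiling will begin within the tested passage range, using vehicle-treated wells as controls. No organ survey or mouse pilot is required.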